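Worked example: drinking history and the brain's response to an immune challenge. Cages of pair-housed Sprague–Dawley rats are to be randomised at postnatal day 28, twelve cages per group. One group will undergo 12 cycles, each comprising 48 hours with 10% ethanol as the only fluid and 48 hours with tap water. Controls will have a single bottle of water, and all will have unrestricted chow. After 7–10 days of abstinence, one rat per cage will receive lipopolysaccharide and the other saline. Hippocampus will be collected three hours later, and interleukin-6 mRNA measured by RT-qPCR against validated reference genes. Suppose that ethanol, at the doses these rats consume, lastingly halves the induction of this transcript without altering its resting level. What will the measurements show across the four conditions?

The saline rats report resting expression, and their cage mates show the response to lipopolysaccharide, which raises hippocampal interleukin-6 mRNA by three hours.

One might wonder whether offering ethanol as the only fluid makes rats drink less, so that dehydration alters the response. However, rats do drink 10% ethanol, each exposure is followed by two days of water, and tissue is collected after at least a week of normal drinking. Any modest fluid deficit will be long gone and is unlikely to distort a twofold difference in induction.

For illustration, set the water-saline mean at 1 and suppose that lipopolysaccharide raises it to 9. Halving that eight-unit rise takes the ethanol group from 1 to about 5. With cage accounted for in the analysis, this appears as an interaction between drinking history and challenge.

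The two saline conditions will therefore be equally low, water drinkers given lipopolysaccharide will be highest, and ethanol drinkers given lipopolysaccharide will lie between, with about half the control induction.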